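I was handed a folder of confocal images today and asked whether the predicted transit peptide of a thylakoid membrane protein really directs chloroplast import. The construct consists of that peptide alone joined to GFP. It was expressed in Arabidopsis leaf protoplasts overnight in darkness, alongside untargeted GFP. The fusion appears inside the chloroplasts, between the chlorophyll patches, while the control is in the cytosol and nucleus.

Does the dark night matter here? It would if I were assigning the whole membrane protein's destination, because thylakoid delivery can stall without light and leave it stromal. But this construct carries only the transit peptide, and my question ends at import, which continues in darkness. There is no thylakoid step to interrupt.

I will score the existing images as usual, checking across cells that GFP lies within chloroplasts and comparing it with the untargeted control. If that holds, I will report that the peptide is sufficient for import. No illuminated repeat is needed.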